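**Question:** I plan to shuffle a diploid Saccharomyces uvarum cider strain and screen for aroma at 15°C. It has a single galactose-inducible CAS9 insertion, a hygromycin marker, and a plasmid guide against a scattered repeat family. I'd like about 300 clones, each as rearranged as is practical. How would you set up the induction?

**Best answer:** You need live colonies out of a potentially lethal treatment, and that requirement favours anything that cancels the lethality. For instance, deleting an essential secretion system from slow-growing mycobacteria recovers cells with unrelated membrane leaks that make it dispensable. Your cells' way out is losing CAS9, so long induction may sacrifice clones for little gain.

In diploid S. cerevisiae, days of induction leave about 0.1% alive, mostly without CAS9. They nevertheless average three or so alterations, just as after a short pulse, probably because cutting drives the loss. The evidence is slim, and your species needs checking.

Begin with two to four hours in galactose, then glucose. Alongside, plate a thousandfold more cells directly on galactose. Remove the guide plasmid and compare survival, CAS9 status and a dozen genomes from each, including CAS9-negative clones. Scale up the pulse unless the longer treatment clearly adds alterations.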